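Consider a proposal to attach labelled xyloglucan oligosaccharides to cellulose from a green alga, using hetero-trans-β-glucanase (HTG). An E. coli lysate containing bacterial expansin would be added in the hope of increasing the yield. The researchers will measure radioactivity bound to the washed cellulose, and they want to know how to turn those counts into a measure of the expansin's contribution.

Counts comprise background plus grafting. Assuming that matched empty-vector lysate reproduces everything except expansin, and with bovine serum albumin throughout, stimulation is R = (expansin − blank)/(control − blank), where blanks contain inactive HTG. Maximising HTG activity need not maximise R. For *Bacillus subtilis* EXLX1 lysate with *Equisetum* HTG on paper or stem cellulose, R peaks at pH 4.5, is intermediate at 6–6.8, and approaches 1 at HTG's optimum, 5.5. Algal cellulose may differ, so compare expansin, control lysate and buffer at pH 4.5, 5.5 and 6, and select the pH where R most clearly exceeds 1.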